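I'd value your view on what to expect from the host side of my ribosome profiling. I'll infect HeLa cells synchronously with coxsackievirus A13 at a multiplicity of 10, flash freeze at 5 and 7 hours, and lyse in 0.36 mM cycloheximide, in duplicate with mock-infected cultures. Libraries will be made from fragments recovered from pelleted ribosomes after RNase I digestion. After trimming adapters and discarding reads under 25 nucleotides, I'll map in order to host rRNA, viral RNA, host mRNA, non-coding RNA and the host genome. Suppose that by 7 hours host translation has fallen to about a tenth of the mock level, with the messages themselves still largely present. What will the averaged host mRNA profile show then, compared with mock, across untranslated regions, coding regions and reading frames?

If every read were a footprint, a uniform tenfold shutoff would just scale the profile down and leave its shape alone. But some reads will be pieces of mRNA protected by proteins or structure that survive RNase I and come down with the pellet. Those scale with the amount of message, which has hardly changed, while true footprints have fallen tenfold.

Is that enough to matter? As a rough illustration, if background is 2–5% of host mRNA reads in mock, the same amount becomes about 17–35% at 7 hours. Your filters won't remove it, because these are real host mRNA sequences and many will exceed 25 nucleotides. Mock subtraction won't fix it either, since the proportion differs so much between samples. These fragments have no reason to respect start codons, stop codons or reading frame, and they will probably have a broader length distribution than footprints. Compare lengths in coding regions and 3′ untranslated regions, keep the best-phased lengths, and estimate the remaining background before interpreting any host changes.

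So I expect mock to show reads concentrated in coding regions, with sharp boundaries and strong triplet periodicity. At 7 hours the profile should be visibly flatter, with much less coding signal, relatively more reads in untranslated regions, most obviously at the 3′ end, and a weaker preference for the coding frame. That pattern would follow from background alone and would not demonstrate readthrough, frameshifting or new translation of untranslated regions.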